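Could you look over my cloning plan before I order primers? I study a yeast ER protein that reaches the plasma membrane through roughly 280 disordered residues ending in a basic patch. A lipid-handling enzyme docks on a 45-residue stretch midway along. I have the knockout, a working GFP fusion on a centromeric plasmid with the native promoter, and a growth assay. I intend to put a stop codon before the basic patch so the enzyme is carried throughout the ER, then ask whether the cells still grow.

Keep the stop-codon construct only as a comparison. Your linker may need to be held at both ends. The similarly built Ist2 mislocalizes and seems to aggregate without its plasma membrane anchor, even at modest expression, and a replacement anchor rescues it. Poor growth could then simply mean that you had lost usable protein.

I would proceed in this order.

1. Fuse your docking stretch to the cytosolic side of a well-behaved ER resident, trying spacers of about 25 and 40 residues. This design is unproven, so make several versions.
2. Image them in the knockout beside the full-length fusion and an ER marker. Look for a nuclear ring, and redesign anything consistently faint or punctate instead of hunting for dimmer colonies.
3. Confirm that the enzyme follows the graft, using a docking-site mutant as the negative control.
4. Only then score growth.

Experience varies among labs, and your tether may tolerate a loose tail, so let those images decide. A substitute plasma membrane anchor would test the basic patch's role, but it would return the enzyme to contacts.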